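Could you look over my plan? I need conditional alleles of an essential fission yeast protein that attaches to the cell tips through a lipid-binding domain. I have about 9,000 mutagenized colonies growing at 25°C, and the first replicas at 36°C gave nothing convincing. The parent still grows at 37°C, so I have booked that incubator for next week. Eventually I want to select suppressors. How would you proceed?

Going hotter assumes that defects worsen steadily, but heat also triggers responses that may compensate. Some budding yeast boi1 mutants fail at 35°C yet grow at 37°C, possibly because rising PI(4,5)P2 supports their weakened lipid-binding domain. Whether fission yeast does this is unknown, so check by replicating at 25, 32, 34 and 36°C. Keep colonies that grow at 25°C and fail on any warmer plate, even if they recover higher up. Retest dilutions beside the parent, then select suppressors at each allele's verified restrictive temperature, with a control for background growth.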